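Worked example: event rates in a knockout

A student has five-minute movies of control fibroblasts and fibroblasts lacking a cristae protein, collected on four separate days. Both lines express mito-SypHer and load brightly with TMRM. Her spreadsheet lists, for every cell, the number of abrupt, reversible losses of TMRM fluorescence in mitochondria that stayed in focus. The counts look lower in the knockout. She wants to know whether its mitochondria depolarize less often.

An ordinary comparison of rates answers this question. Counts can mislead when events are identified by their pH flashes, because a knockout may remove the alkaline response and leave the underlying depolarizations intact. In that case, one must record both probes together, find events in TMRM, and report their frequency and the proportion that flash.

Here the counts already come from TMRM. A depolarization enters the spreadsheet whether or not the matrix pH responds, so failed flashes cannot explain the difference.

The student should divide each count by five to obtain events per minute, retaining cells with none. She should then average by genotype within each day and estimate the difference, with a confidence interval, across the four days. A reliable reduction supports the conclusion that the knockout depolarizes less often. Scoring SypHer is unnecessary for that claim.

Published observations of these events are mixed, and there is no agreed detection threshold. As with any event count, she should check a few raw traces from each line against baseline noise.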